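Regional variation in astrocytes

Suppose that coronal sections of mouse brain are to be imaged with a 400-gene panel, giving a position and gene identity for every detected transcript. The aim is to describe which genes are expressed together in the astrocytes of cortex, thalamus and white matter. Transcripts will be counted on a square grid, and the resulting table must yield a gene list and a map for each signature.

Most analysts would first choose 10 µm squares, so that each approximates a cell, and then extract signatures by independent component analysis (ICA). Yet in mouse brain with a panel of this size, that choice can spend close to a third of the components on single genes, far more than wider squares do. A component containing only Gfap shows where that gene is expressed but says little about an astrocyte program. Squares of 40 µm still recover astrocytes along with anatomical regions, so begin there.

1. Count each gene in 40 µm bins and remove bins holding fewer than five transcripts.
2. Apply sctransform to all 400 genes.
3. Compute 100 components with FastICA.
4. Set each component's sign so that its most extreme weight is positive, and retain those whose kurtosis exceeds 3.
5. Within each component, calculate z = (gene loading − mean loading) / standard deviation of loadings. Genes with |z| ≥ 3 are its contributors.
6. Annotate components from their contributors and maps, taking care with short lists, which can leave identities imprecise.
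7. Discard uninterpretable components and cluster the bins on the rest.

The support for this starting width is narrow, and 40 µm has not been shown to be optimal or to identify cell types more accurately. Most of the reduction in single-gene components is already gained at 20 µm, and wider bins sacrifice detail.

If a thin structure demands that detail, process one section identically at 10, 20 and 40 µm. Tally the single-gene components, but choose the smallest width at which astrocytes and other expected scattered types keep several coherent markers and the clusters make biological sense.

Cortex, thalamus and the major white matter tracts are broad enough for the coarser grid, so describe their astrocyte signatures at 40 µm.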